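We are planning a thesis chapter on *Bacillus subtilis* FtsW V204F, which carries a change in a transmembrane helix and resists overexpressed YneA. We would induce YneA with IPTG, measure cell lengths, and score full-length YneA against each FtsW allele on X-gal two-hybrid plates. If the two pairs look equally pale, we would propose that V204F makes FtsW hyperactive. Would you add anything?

I would add localization and a shorter probe, because those plates will mislead you. V204F weakens association with YneA's transmembrane segment and removes visible septal recruitment, while the full-length colour looks unchanged. If the faintness of the signal is what conceals the loss, more replicate plates are unlikely to help.

Put V204F at the native locus and image fluorescent YneA with an independent division marker. Give wild type and mutant identical IPTG induction, and blot for intact fusion in similar amounts. Expect intact rings with diffuse YneA in the mutant.

Repeat the two-hybrid using just YneA's transmembrane segment against both alleles, alongside full-length YneA and negative controls. The segment localizes only faintly and cannot block division, but it reveals the reduced interaction. Co-immunoprecipitation from *B. subtilis* is a suitable confirmation.

Test DNA damage separately if the chapter covers it, as the neighbouring P206L gives no evident resistance under mitomycin C induction.

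With lost recruitment and reduced segment binding in hand, write the chapter around impaired recruitment of overexpressed YneA.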